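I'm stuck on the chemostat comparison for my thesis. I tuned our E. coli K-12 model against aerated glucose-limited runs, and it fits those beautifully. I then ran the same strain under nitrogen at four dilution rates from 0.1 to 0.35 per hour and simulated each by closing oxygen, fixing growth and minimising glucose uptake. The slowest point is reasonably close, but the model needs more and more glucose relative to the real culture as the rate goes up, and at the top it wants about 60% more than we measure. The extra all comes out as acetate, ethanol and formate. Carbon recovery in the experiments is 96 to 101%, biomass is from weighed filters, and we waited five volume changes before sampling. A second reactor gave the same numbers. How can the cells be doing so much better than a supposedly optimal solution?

The solution is only optimal for the ATP costs you gave it, and your growth-associated maintenance (GAM) is very likely too high. An error that grows with dilution rate points to GAM, and too low a non-growth term can mask it at the slowest point. Aerobic data can't separate ATP demand from respiratory efficiency, so a generous P/O ratio and an inflated GAM can cancel. Without oxygen, the model has to ferment extra glucose to cover that cost.

Refit using the anaerobic runs. Set GAM and the ATPM lower bound to zero, constrain growth, glucose and succinate to your measurements within error, and maximise ATPM at each rate. Plot that against dilution rate: the slope is GAM and the intercept is non-growth maintenance. Replace both, allowing a slope near zero and a higher intercept, since anaerobic maintenance can be nearly independent of growth rate. That doesn't hold everywhere, so let your four points decide, and check the predicted acetate, ethanol and formate against your measurements. When editing GAM, change ATP, water, ADP, phosphate and protons together, keeping the ATP used as a building block.

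Then return to the aerobic data with those values and lower the P/O ratio, for example by sending more flux through the non-pumping NADH dehydrogenase and the bd oxidase. If one parameter set fits both conditions, that's a good thesis result, but this may close only part of the gap. In that case, report maintenance separately for each.

A small GAM is acceptable if the total, GAM times dilution rate plus the intercept, still covers polymerisation, roughly 20 to 25 mmol ATP/gDW times the dilution rate. If it doesn't, check that the model can make ATP through acetate kinase, then check your electron balance for an oxygen leak, which carbon recovery wouldn't reveal.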